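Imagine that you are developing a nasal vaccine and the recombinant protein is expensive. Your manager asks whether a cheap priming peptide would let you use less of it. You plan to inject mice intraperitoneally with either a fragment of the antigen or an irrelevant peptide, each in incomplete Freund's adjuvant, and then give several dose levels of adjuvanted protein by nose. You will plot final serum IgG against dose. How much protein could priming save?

You would read the saving from the horizontal distance between two curves. So ask yourselves which curve moved.

There is at least one irrelevant peptide that, given this way, cuts the later IgG titer to about a third. If yours does that, its curve sinks, and those mice need more protein to reach any given titer. Your fragment could leave the response untouched and you would still calculate a saving. Then somebody cuts the dose on your advice.

We know of this for a single control peptide and viral glycoprotein, under one regimen in female BALB/c mice. We don't know why it happens or how many controls do it. That is why you cannot just slide the curve up threefold. You have to measure your own baseline.

Here is how. First, at each protein dose you intend to compare, include mice primed with the adjuvant alone. If you remember one thing today, make it that. Include buffer-primed mice too, so you can see what the adjuvant contributes. Second, give all groups at a dose identical protein immunizations, right to the end of the schedule. Third, run an ANOVA on the final log titers, and get confidence intervals for each peptide's difference from adjuvant alone at that dose.

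Fourth, read the control's interval. Is the control lower? Report suppression, and assess your fragment against adjuvant alone. Is the interval tight around zero? The control is adequate under those conditions. Is it too wide to tell? You need more mice.

Fifth, assay the last sera against both peptides. Remember that antibodies to your fragment don't demonstrate a higher titer against the whole protein, and antibodies to the control don't explain a drop.

Now you can answer your manager. Estimate a saving only if the fragment beats both the irrelevant peptide and adjuvant alone. Otherwise, budget for the full protein dose.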